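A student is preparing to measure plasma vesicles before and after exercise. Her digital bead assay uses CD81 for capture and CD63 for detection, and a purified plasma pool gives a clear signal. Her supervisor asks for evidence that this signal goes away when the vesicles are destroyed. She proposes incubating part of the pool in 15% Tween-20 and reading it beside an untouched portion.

**1. What should she expect from her proposal?**

The reading may climb to nearly three times its starting value. Lysis probably turns each vesicle into several membrane patches that retain CD81 and CD63, and each patch can be counted. A rise would therefore not show that her assay is nonspecific.

**2. Which control should she run instead?**

She should sonicate a matched portion for around 20 minutes, chilled and without detergent. The first time, she should try 0, 5, 10, 20 and 30 minutes at equal input. From average enzymes per bead, she calculates (treated − blank)/(untreated − blank) and keeps the shortest duration at which the values flatten close to zero.

**3. Would a near-blank result settle the matter?**

It would not settle it entirely, because sonication might have harmed the antibody-binding sites. Separate CD81 and CD63 assays can show whether both proteins remain recognizable. Support for this control is also slim, so she should repeat the timing series if she changes antibodies or moves to unpurified plasma.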